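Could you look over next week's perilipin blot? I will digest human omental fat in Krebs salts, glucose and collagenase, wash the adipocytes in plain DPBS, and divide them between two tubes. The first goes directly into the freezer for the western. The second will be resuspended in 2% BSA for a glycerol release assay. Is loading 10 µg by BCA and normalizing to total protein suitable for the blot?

Loading by BCA and normalizing to total protein has a weakness, which is that any added protein counts as sample. That matters when adipocytes are isolated in BSA, since albumin can remain after repeated washing and leave lanes short of cellular protein.

Your BSA enters after the split, and only in the glycerol tube. The cells for the western never touch it.

Freeze the first tube as planned, lyse it, and assay the aqueous extract. Then load 10 µg and divide perilipin by the total protein signal imaged after transfer.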